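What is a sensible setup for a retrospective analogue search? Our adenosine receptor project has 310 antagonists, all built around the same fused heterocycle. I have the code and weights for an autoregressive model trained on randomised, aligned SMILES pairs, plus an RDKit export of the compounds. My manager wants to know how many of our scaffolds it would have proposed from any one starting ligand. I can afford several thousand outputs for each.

The two strings in an aligned training pair often share their opening tokens. A left-to-right model trained on them seems to preserve whatever comes first and make its changes further along. RDKit's default canonical strings often start in a substituent, leaving your heterocycle open to editing. Your most valuable move is therefore to put the shared core first, which can multiply sampled recall several times over.

1. Express the core as a substructure query and match it in every antagonist.
2. Generate many spellings of each by shuffling with RenumberAtoms and writing with canonical=False.
3. Compare the matched atoms, in the shuffled numbering, with _smilesAtomOutputOrder. Accept strings that open with the whole core. Starting on one core atom is not enough. If branches always interrupt, favour the earliest completion.
4. Choose one accepted string per ligand. Dividing the budget among several is untested.
5. Supply the opening core tokens to the decoder as already generated. This needs no retraining and adds a modest gain. Make sure the prefix locks in no substituent and blocks no position of interest, and skip it if the core may change.
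6. Use multinomial sampling at temperature 1.2, dropping partial strings that cannot become valid. Spend your full budget, since recall can still be climbing after thousands of outputs.
7. Extract Bemis–Murcko scaffolds. For each input, divide the distinct known scaffolds recovered by the number known, leaving its own scaffold out of both counts. Average these values, and report pooled recovery separately.

The evidence is thin and the mechanism is inferred. On a small subset, try canonical, randomly rooted, core-first and forced-prefix inputs with both sampling and beam search at your real budget, and confirm that core retention and recall rise together. Do not transfer this recipe to a model trained only on canonical SMILES, where it can hurt.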